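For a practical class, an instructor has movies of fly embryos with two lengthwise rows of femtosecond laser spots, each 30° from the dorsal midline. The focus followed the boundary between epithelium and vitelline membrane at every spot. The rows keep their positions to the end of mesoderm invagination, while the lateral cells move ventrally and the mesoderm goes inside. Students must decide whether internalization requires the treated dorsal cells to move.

The inference follows from what produces each track. The vitelline membrane is stationary, so a cell bonded to it has a displacement, d(t) = x(t) − x(0), near zero. If internalization finishes while d stays near zero, that cell's movement was not required.

This argument fails when the bond breaks before internalization is complete. That is the expected outcome of focusing 2–5 μm beneath the tissue surface, where cells are held for a while and then released. The furrow could then finish in an embryo that is no longer restrained.

Here the spots were placed on the boundary itself, where attachment lasts through invagination, and the tracks remain flat for the whole process. The premise of the argument is therefore met.

The students can make the ordinary analysis. They should plot each row's displacement and the furrow's depth against time, and conclude that the mesoderm can internalize with these dorsal cells held still. This fits the geometry, since rows within roughly 45° of the dorsal midline leave the flanks free to shift and generally permit internalization.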